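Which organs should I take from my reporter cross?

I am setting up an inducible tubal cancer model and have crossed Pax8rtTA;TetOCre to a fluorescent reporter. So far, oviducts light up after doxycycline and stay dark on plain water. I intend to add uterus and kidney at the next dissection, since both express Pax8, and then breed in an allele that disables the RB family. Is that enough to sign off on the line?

Take the thymus from mice that have never had doxycycline. This line recombines spontaneously in thymic epithelium even while the oviduct stays dark, so a list based on Pax8 expression misses it. Recombination is permanent, and disabling the RB family makes those cells multiply. The enlarged organ can fatally restrict breathing within roughly two months.

Build your list around where the mutation could cause disease as well as where the promoter works. That puts oviduct, ovary, and thymus first, with uterus and kidney second. Start with six mice on 2 mg/mL doxycycline water for two weeks and six of the same age on plain water, and take identical organs from each.

Stain thymus sections for EpCAM or keratin, then divide labeled epithelial cells by total epithelial cells. Thymocytes would swamp a whole-organ reading.

If you find labeling, pilot the cancer genotype on and off doxycycline. Watch breathing, and check thymus weight and histology against Cre-negative littermates out to your planned endpoint. Overgrowth calls for an earlier endpoint or another model, since reducing the dose cannot help.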